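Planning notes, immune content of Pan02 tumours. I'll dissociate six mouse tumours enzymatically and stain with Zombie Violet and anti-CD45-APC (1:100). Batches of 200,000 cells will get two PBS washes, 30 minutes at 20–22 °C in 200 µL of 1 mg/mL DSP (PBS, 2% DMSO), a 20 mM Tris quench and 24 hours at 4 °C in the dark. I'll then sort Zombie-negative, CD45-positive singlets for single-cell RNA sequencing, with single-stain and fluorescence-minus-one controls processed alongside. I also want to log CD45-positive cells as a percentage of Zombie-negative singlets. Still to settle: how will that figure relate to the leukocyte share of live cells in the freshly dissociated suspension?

I need to work out which moment each label records. Zombie Violet reacts covalently with cells that are leaky at staining, and free dye is washed away before DSP is added. Cells that become permeable during fixation or storage therefore stay Zombie-negative, so that gate still represents cells that were alive in the fresh suspension.

Could crosslinking and storage move cells across the gates? The antibody is already bound, so epitope masking matters little, and crosslinking should tend to hold it in place. APC is not a tandem dye and should tolerate a day in the cold and dark. Some dimming or extra autofluorescence is possible, but CD45 usually separates leukocytes from negative cells by roughly one to two orders of magnitude. It would take a severe loss to merge them, and my identically processed controls let me accommodate modest shifts.

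I also wonder whether washing or clumping might remove one population preferentially. Losing cells overall doesn't alter a percentage. As an illustration, starting at 40% leukocytes, recovering the other cells 10% less efficiently would move the figure only to about 43%. At a million cells per millilitre, I see little reason to expect extensive crosslinking between cells or strongly selective loss.

I expect the logged percentage to match the leukocyte share of live cells in the freshly dissociated suspension closely, probably within a few percentage points. I can record it as planned, as a measure of that suspension.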